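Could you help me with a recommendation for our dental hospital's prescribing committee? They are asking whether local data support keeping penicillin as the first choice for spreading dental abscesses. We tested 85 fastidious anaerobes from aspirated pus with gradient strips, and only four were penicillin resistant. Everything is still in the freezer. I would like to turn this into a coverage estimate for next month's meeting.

Your coverage estimate depends on the 81 susceptible results, so verify those first. In these organisms, strips tend to understate the penicillin concentration needed for inhibition and may overlook roughly half the resistance, although that size is uncertain.

Revive all 81, or a random selection, and run reference agar dilution with the same breakpoint. Include the four resistant isolates, but checking only those cannot uncover misses. Base coverage on the reference results, scaling up any sample.

If the meeting comes first, tell the committee that resistance may be substantially above 5%.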